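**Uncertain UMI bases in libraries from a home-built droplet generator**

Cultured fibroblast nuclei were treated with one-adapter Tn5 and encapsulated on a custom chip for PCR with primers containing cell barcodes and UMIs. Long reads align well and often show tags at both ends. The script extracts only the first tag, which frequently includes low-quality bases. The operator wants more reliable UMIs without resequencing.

Extract the far tag too, because it is usually a second copy. Although the ends might seem independently primed, their complementary adapters probably let a strand loop back and copy its own tag. Such reads are sound.

Reverse-complement the far tag and confirm that the cell barcodes are compatible. Where the UMIs are closer in edit distance than nearly all pairs shuffled within that cell, merge them, favoring higher-quality bases. Keep other reads without merging. Matches should predominate, but their frequency on custom chips is uncertain, so tabulate it.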